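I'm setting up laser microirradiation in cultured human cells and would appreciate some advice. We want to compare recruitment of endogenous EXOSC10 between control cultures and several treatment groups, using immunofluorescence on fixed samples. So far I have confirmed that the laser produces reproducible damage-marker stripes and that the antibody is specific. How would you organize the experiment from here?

The standard sequence of sensitizing, striping and staining can give false negatives, since most EXOSC10 sits in brilliant nucleoli and little shows at the damage. Plan to disperse it with actinomycin D, at 40 nM for the hour preceding irradiation. Stagger the dishes to match exposure, and verify equivalent release in every group. Outside HeLa, find the smallest effective dose. You want selective polymerase I inhibition, as recruitment appears to need polymerase II transcription. Check whether the drug itself raises γH2AX, and judge its benefit against cells striped without it.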